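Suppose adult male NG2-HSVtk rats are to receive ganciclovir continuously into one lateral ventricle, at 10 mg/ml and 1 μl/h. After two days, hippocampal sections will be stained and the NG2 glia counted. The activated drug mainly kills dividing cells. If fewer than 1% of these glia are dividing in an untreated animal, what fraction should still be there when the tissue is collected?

The forecast follows from how a cell comes to be missing from the count.

1. NG2 glia in these rats carry a thymidine kinase that converts ganciclovir into its lethal product. Call the daily death rate per cell k. Ignoring new cells, the surviving fraction is S = exp(−K), where K is k accumulated over the infusion.

2. The obvious calculation ties k to resting division and holds it constant. K then stays small, and most cells appear to survive.

3. That assumption is where the forecast fails. The resting rate describes undisturbed tissue and sets no ceiling once killing starts. NG2 glia divide to replace lost neighbors, and hippocampal DNA synthesis rises during infusion, mostly in NG2-positive cells. Each wave of death probably pushes survivors into division and makes them vulnerable, although high local drug levels might kill them without division. In either case, resting division cannot supply k.

4. Take S from what this regimen does in these rats. Roughly 85% of hippocampal NG2 glia are gone after one day, with wide variation, and over 99% after two. The two-day forecast is therefore S < 0.01, or K above about 4.6. Do not average this with the estimate from step 2, because even a compromise leaves far too many survivors.

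5. Allow for the accompanying injury. Inflammatory cytokine expression rises within a day, and roughly three quarters of hippocampal neurons are damaged or lost by day two.

6. Measure S yourself, since results differ between labs. Infuse transgenic littermates with drug or vehicle for two days. On the infused side, count cells positive for both NG2 and Olig2, because NG2 alone also marks pericytes. Then calculate S = density with ganciclovir ÷ density with vehicle.

Design the experiment around a hippocampus with almost no NG2 glia and substantial neuronal damage.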